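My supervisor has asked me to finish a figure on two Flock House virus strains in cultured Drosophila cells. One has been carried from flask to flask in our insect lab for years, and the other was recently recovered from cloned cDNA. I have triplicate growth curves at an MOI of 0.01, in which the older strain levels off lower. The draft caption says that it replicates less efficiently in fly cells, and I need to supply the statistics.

Before testing anything, I notice that strain and passage history change together here. Repeated passage can accumulate defective RNAs that get packaged and compete with the intact genome. Matching infectious units doesn't match that hidden load, and at 0.01 enough cells may receive both kinds of particle to flatten the curve. A small p-value wouldn't separate the explanations.

What I need most is a lower dose, where initial coinfection is rarer. I'll seed one batch of cells and give each strain three wells at each of 0.001, 0.01 and 0.1. For a million cells, that takes 1,000, 10,000 and 100,000 infectious units. The caption will rest on 0.001, provided every well becomes infected.

Then I'll model log titer by strain, dose and time, including interactions and a random effect for well. The caption survives if the gap holds across doses during the rise. If the strains match at 0.001 and separate above it, I'm probably seeing a stock artifact, which a plaque-purified stock retested at both extremes should lose. I don't know where interference starts for this virus, so I'll also compare RNA copies per infectious unit.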